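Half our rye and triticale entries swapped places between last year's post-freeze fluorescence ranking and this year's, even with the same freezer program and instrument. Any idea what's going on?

Most likely the plants hardened differently before sampling. I'd check these in order:

1. Compare sampling dates, growth stage and preceding frost. In cold climates, triticale fluorescence tracks survival best in undamaged leaves taken in late winter, after weeks of frost. Early sampling or chamber hardening can mislead. Rye may differ.
2. If you saved OJIP traces, correlate entry means by species and date. Reaction center density, trapping and electron transport per leaf area should all fall as dissipation (DIo/CS) rises. Otherwise, suspect premature sampling, though this screen is rough.
3. See whether replicates agree within each year. If they don't, or swaps involve near ties, add runs and report tolerance groups.
4. Look for patchy injury or shelf effects, since identical programs can freeze samples differently. Seed with ice at -2 °C, randomize positions and log sample temperatures.
5. Confirm that recovery time, light and dark adaptation matched.

If both years pass, suspect a real genotype by year interaction and average across years. Either way, confirm important entries by crown regrowth.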